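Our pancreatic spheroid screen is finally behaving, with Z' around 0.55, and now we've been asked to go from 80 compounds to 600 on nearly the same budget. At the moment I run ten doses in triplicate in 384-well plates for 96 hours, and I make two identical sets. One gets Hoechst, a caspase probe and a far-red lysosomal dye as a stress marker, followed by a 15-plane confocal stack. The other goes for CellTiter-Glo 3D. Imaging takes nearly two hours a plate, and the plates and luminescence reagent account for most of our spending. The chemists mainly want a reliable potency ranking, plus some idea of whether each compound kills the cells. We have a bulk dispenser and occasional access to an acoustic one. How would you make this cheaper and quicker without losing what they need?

I'd drop the duplicate set and screen in two stages, using quick imaging and CellTiter-Glo 3D on the same wells.

Your lysosomal dye might save most of the reagent too. If it's LysoTracker Deep Red, it marks the living outer layers, so total signal can track ATP. That may not hold in your line or for lysosome-targeting compounds, so compare EC50s across your existing 80. If they agree within about twofold, even from one plane, keep the dye and reserve ATP for retests.

1. Screen all 600 at five tenfold-spaced doses in single wells. That is about ten plates with controls, against roughly fifteen for your current 80 compounds. Use one acoustic session to prepare sealed, frozen compound plates, then dilute with the bulk dispenser and transfer onto formed spheroids.

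2. Replace the stack with one 4× image per channel: brightfield, the lysosomal dye if it passed, and a dead-cell dye such as propidium iodide, checking that the dyes don't affect luminescence. Add a brightfield image at dosing. Shrinkage with propidium iodide uptake suggests killing, while stable size without uptake suggests arrest. Expect roughly 10 to 20 minutes a plate.

3. Where you still need ATP, read it immediately afterwards. Reduce the medium to 20 to 25 µL and add equal reagent, retaining the vigorous shake.

4. Retest the best 100 or so at ten doses in duplicate, about seven plates, for the final ranking. Save caspase staining for leads.

First, subsample your existing data to five doses and one replicate to see whether the ranking holds. If it doesn't, or most compounds are active, run eight doses in singlicate throughout, about fifteen plates. Pilot the reduced volume and new imaging on two plates, since a Z' of 0.55 leaves little room, and keep 16 vehicle and 16 kill controls per plate.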